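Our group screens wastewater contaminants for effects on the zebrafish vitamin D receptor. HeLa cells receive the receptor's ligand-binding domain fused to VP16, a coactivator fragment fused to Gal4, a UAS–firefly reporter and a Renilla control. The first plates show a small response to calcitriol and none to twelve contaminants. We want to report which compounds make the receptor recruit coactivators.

Test added RXR before calling any compound inactive.

1. Mix 50 ng reporter, 5 ng of each fusion plasmid and 1 ng Renilla plasmid per well of a 96-well plate, with and without about 5 ng unfused RXRα plasmid. This receptor partners with RXR. Although Gal4 handles DNA binding, endogenous RXR may be too scarce to support recruitment.
2. Titrate RXR, balancing DNA with empty vector, because 5 ng is only a starting guess.
3. After 24 hours, apply vehicle, calcitriol or a known weak agonist. Do this for each coactivator, since a calcitriol response does not show that weaker ligands are detectable.
4. Read 24 hours later. Divide firefly/Renilla with ligand by firefly/Renilla with vehicle for the same mix, because RXR could shift the baseline.
5. Rescreen at the lowest RXR dose giving clear, reproducible responses, holding it fixed so that compounds are comparable.
6. Retest hits with empty VP16 plus RXR to confirm that they require the fish receptor.

This precaution comes from limited experience with FXR, so let the pilot decide whether this receptor needs it.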